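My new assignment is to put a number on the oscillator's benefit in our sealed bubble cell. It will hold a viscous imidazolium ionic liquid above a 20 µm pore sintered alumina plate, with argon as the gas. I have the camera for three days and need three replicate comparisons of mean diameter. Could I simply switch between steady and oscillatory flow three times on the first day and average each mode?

A cell like mine can make steady bubbles about a third smaller once it has been through oscillation. Two of my three steady readings would thus be suspect, and those pairs could show half the real gap or less. Averaging would just blend them with the good pair.

I do not know whether wetted pores, gradual wetting unrelated to the pulses, or lingering fine bubbles are responsible. I also have no dependable waiting time. Half an hour might do, or the change might stay until I clean or dry the plate.

So each replicate needs a clean, dry start, with no pulses during setup. I will run steady argon until the diameter holds constant and save that reference. Next comes oscillation at an identical outlet rate, with the benefit calculated as one minus the ratio of oscillatory to reference diameter. A closing steady measurement gets its own entry, timed from the switch.

I will do one comparison per day, draining, cleaning and completely drying in between, and continue only when the first day's reference comes back.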